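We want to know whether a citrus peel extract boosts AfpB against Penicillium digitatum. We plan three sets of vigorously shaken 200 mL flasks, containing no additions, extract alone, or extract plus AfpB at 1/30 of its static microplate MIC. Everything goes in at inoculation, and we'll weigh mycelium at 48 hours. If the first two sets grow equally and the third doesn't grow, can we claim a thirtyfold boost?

A reviewer's first thought would be that the extract is itself toxic, but equal growth in your first two sets would answer that.

The weak point is that your baseline for the protein comes from one culture system and your test from another. Potency can change with the system alone, and any such change gets credited to whatever else was added.

Here the extract would get the credit. AfpB by itself, added at inoculation, can prevent growth in strongly shaken flasks at about 1/60 of its plate MIC, and cuts biomass by roughly 95% at 1/130. Why it does so is unknown. Your dose is twice the higher of those, so I would expect empty flasks even if the extract did nothing. You couldn't claim a boost of any size, and merely adding a protein-only set at MIC/30 would probably give you two zeros to compare.

You need a dose at which treated mycelium still grows. Titrate AfpB alone in your 200 mL flasks, with the planned medium, inoculum and shaking, in twofold steps from MIC/16 to about MIC/1,000, plus an untreated control. Weigh at 48 hours, and look for reproducible partial growth well below MIC/100, extending the series if necessary. Then run the doses around that point with and without extract, side by side, and measure any boost against the protein-only flasks.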